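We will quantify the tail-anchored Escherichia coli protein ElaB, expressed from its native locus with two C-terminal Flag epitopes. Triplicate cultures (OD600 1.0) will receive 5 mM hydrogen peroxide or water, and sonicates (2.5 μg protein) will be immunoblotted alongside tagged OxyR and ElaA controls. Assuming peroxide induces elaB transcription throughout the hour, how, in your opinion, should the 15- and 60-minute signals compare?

Your blot measures the ElaB that has accumulated, so the comparison depends on whether synthesis outpaces degradation and dilution by growth. With transcription induced throughout, the 60-minute cells have had four times as long to add to their starting pool, and peroxide will, if anything, slow its dilution. The protein would need a half-life of only a few minutes to have levelled off by 15 minutes, and nothing here suggests that.

The main thing I would consider is that 5 mM peroxide can stall translation, so extra message may not immediately become protein. To erase the difference, that block would have to last most of the hour. A culture at OD600 1.0 has considerable catalase activity and should remove much of the dose within, roughly, minutes to tens of minutes. A temporary stall would mainly hold down the early signal and leave the order unchanged.

ElaB also rises under RpoS control as cells approach stationary phase, and your water-treated cultures will move that way during the hour while the treated ones lag. This could appreciably narrow the treated-to-control ratio at 60 minutes, even as ElaB accumulates in the treated cells. It affects the fold induction you report, so compare each sample with water controls harvested at the same time, but it doesn't reverse the treated time course.

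I would expect a stronger ElaB-Flag band at 60 minutes than at 15 for the same 2.5 μg load, with the 15-minute band at or modestly above the starting level. The increase need not be fourfold, because both bands include pre-existing protein. Keep the membranes in your sonicates, since ElaB is anchored there, and confirm loading with a total-protein stain. OxyR and ElaA need not rise in parallel, as OxyR is activated by oxidation and elaA has no expected role in this response.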